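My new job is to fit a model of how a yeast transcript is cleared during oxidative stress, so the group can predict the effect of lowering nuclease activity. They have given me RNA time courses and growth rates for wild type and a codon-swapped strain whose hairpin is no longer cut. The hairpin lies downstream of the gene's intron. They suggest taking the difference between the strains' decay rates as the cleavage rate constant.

An uncleavable mutant can gain another decay route, because swapped codons may create a splice acceptor. Subtraction would then shrink my cleavage constant and the predicted effect of lowering nuclease activity.

Before fitting, I will scan the edit for acceptors and request a functional in-frame deletion of a few hairpin-tip codons. If that rescues better, I will test whether disabling the donor closes the gap while doing little alone. I will fit whichever allele shows no new junctions by RT-PCR. Evidence for this bias comes from one gene, so I have no correction factor to borrow.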